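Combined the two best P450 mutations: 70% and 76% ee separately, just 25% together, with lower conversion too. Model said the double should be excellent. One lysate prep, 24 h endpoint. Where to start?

Start by sequencing the double and retesting three fresh cultures alongside both singles and an empty vector control. My first suspect is too little active P450, letting background reactions dilute the ee.

- Measure CO difference spectra and match P450 loading. A weak 450 nm peak or strong 420 nm peak suggests poor folding, so try expression at 20 °C with 0.5 mM aminolevulinic acid.
- Sample at 0.5, 2 and 24 h. If ee falls, stop earlier, and incubate product with control lysate to check for host enzyme activity.

If ee is low even early with well-folded enzyme, the mutations probably clash, which models often miss. Keep the 76% single and saturate the other position, or pair it with a more distant mutation.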